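What is hiding in your negative gate? Plant microscopists face a similar question when blocking autophagy makes a protein's fluorescent spots disappear. The protein looks soluble but can still be on membranes, probably scattered over structures too small to stand out.

Enzyme hunters face it with gels containing bacterial walls. An enzyme shows up only if it clears a band, and weak cutters can leave none, probably because the crosslinked mesh survives limited damage. In each case, visibility takes more than the activity sought, so the negatives include real positives.

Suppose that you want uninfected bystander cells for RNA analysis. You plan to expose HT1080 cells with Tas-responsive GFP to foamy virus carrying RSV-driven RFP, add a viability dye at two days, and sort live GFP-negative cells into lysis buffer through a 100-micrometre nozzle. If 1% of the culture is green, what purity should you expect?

GFP is your spot or band, and its added requirement is Tas production. Cells with silent or defective genomes will land in the bystander tube, where their transcripts could pass for a response in uninfected neighbours.

Only about 10% of constitutively marked cells are green at this stage. Thus 1% green implies roughly 10% red, and about 9% of your sorted cells would carry the marker. Measure the overlap in a pilot, set gates with an unexposed culture, and ask us for cells negative in both colours. Don't substitute a Tas-linked RFP, which would leave the inactive majority inside even that gate.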